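## Selfing can hide behind a clean control

In the hermaphroditic coral Platygyra daedalea, egg-sperm bundles in sperm-permeable mesh containers can self-fertilise even when sealed selfing controls show no fertilisation. In a sparse spawning with only a percent or two fertilised, everything you credit to other colonies after subtracting those controls could be selfing.

Why the controls miss it is not established. Colonies may differ in their ability to self, and the barrier to selfing may weaken as gametes age. Alternatively, sealing itself may suppress fertilisation. Genotyping reveals the missed selfing whichever explanation holds.

## Measure outcrossing from larval genotypes

1. Keep each colony's eggs separate, and sample tissue from every egg donor and nearby gravid colony. Giving each donor its own selfing control may also help.

2. Score containers and controls three and six hours after spawning. In concentrated self sperm, the later count can reveal selfing barely detectable earlier. Sealed controls can apparently stay blank even then, so still genotype.

3. Isolate embryos, including late ones, at about the four-cell stage and rear them for at least 36 hours. Genotype larvae and adults; about 650 filtered SNPs suffice.

4. Assign paternity in CERVUS (95% confidence) and COLONY, allowing selfing and including the mother as a candidate father. Selfed larvae carry only maternal alleles and have reduced heterozygosity. Sperm-triggered parthenogenesis can look similar, but neither is outcrossing.

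5. Multiply total fertilisation by the outcrossed fraction of genotyped larvae. Report how many larvae and mothers contributed, since the estimate covers only successfully sequenced survivors.

## Before skipping genotypes or changing species

Hold spare bundles from every egg donor in mesh containers, each in its own tub of sperm-free seawater. Confirm viability with a deliberate cross. Score about 500 eggs per donor at six hours.

If isolated bundles produce embryos, or the cross fails, genotype your field larvae. If only the cross develops, selfing is unlikely to explain field fertilisation well above a few percent. This check detects selfing but cannot explain why controls miss it.

## When embryo counts are enough

The problem is known from one self-compatible species spawning sparsely and asynchronously. Whether it extends to dense spawnings, other species or uncontained eggs is not established.

Counts with the usual controls suffice when egg donors are strictly female, when you need only total fertilisation, or when fertilisation is high and prompt and genotyping already shows negligible selfing for those colonies and conditions.

If you need an outcrossing rate from a hermaphrodite that can self, or whose field fertilisation is only a few percent, genotype the larvae. If you cannot, report total fertilisation as an upper bound on outcrossing and state that it could all be selfing.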